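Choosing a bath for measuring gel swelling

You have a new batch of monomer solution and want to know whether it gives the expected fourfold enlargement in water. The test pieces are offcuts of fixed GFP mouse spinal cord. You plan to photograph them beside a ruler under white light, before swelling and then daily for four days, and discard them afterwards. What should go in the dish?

Use plain deionized water.

The bath needs more thought when GFP fluorescence is recorded from expanded mouse cord over several days. In water alone, the regions imaged last come out dimmer than those imaged first. For that work, 1% (w/w) EDTP, also called Quadrol, goes into both the expansion water and the imaging water to reduce fading.

Your measurement is a distance in a white-light photograph, and the pieces have no later use. The edges of the gel will be just as far apart however bright the GFP is, so the routine procedure applies.

1. Once the gel has set, trim it to an asymmetric shape with clean corners. The tissue will become hard to see, and the corners will serve as landmarks.
2. Photograph it from directly above, with the ruler in the same plane. Do this before digestion or denaturation, since some swelling can begin in those buffers.
3. Homogenize the tissue according to your normal protocol.
4. Move the gel to a dish with ample room for it to grow, and cover it generously with deionized water.
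5. Replace the water every 20 to 30 minutes until the size stops changing between exchanges.
6. Draw off enough water to reveal the edges, let the gel lie flat and photograph it again with the ruler. Refill and cover the dish, and repeat each day.
7. Divide each expanded corner-to-corner distance by its original length. Use two roughly perpendicular directions to reveal uneven swelling. If you measure area, take the square root of the area ratio to obtain the linear factor.

Run the test in water alone, and accept the batch if the pieces settle at about four times their starting length in both directions.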